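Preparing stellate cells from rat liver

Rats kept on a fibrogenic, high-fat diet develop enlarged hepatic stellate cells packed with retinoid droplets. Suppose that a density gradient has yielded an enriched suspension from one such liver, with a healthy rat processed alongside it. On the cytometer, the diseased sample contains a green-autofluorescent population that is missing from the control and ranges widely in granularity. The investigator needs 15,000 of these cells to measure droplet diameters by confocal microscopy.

A hasty sort would take the most granular green events to be the best droplet-bearing cells and could deliver few droplets to measure. In fatty, fibrotic mouse liver, those events mostly emerge opaque, with fluorescence throughout the cytoplasm. Being bright, they still pass a fluorescence purity check. The remedy is an upper limit on side scatter. Its support comes from one mouse diet model and one sorter, and sorting damage is only a suspected cause, so the test sort below is essential in rats.

1. Fit a 100 µm nozzle and run at about 25 psi. Exclude debris on logarithmic forward and side scatter, then remove doublets. A SYTO16-stained aliquot helps locate an indistinct cell cloud.
2. Display green fluorescence logarithmically (488 nm excitation, about 513/26 emission) against linear side scatter, because a logarithmic axis compresses the scatter bands. Preferably take scatter from the 561 nm laser, avoiding any contribution from droplet fluorescence excited at 488 nm.
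3. Place the green threshold above both the healthy control and the dim population.
4. Split the bright cloud into medium and high scatter bands, and test-sort both.
5. Classify 100–200 cells from each as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by all cells counted.
6. Set the ceiling where opaque cells begin to dominate and collect the medium band. Try a lower ceiling if too many remain. Channel values do not transfer between instruments.
7. Sort at least N/(f × r) events, where N is the number of intact cells required and r is measured recovery. Expect f to be around one half, with wide variation. If f were 0.5 and r were 0.75, obtaining 15,000 cells would take 40,000 events.

Inspect the collected cells and image visibly intact ones that day, since the opaque fraction rises in culture.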